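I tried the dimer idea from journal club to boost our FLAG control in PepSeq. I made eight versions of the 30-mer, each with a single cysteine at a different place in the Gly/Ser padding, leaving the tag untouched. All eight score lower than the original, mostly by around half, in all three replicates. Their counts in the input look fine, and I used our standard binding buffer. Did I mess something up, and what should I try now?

I doubt you messed anything up. In PepSeq, adding a lone cysteine tends to lower enrichment wherever you put it, even far from the epitope. The same drop at eight positions fits that, so moving it again is unlikely to help. Each peptide is also so dilute in a pooled library that it will rarely meet an identical partner, so you probably made very few FLAG dimers.

The reason for the loss is uncertain. The cysteines may form disulfides with other library members or proteins in the buffer, hindering capture. Another possibility is that cysteine reduces the yield of peptide-DNA conjugate. Normal input counts don't exclude that, because they only measure DNA.

If you want to distinguish them, treat a library aliquot with 5 mM TCEP at neutral pH for 30 minutes, then 15 mM iodoacetamide for 30 minutes in the dark. Desalt before adding antibody to protect its disulfides, and run a mock-treated aliquot alongside. If the variants recover relative to the original, disulfides were probably responsible. If they don't, lower yield or irreversible modification is more likely.

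For a stronger control, I'd drop the cysteine and encode two FLAG tags separated by a Gly/Ser spacer, or the standard 3xFLAG, which is recognised well by M2. Both fit within 30 residues and need no oxidation. Include a few spacer lengths and tag positions, since the padding alone can shift the score substantially either way, and keep the original as your reference. If you'd rather not order again, titrate the antibody threefold either way, staying within bead capacity. If the original already stands well clear of background, just keep using it.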